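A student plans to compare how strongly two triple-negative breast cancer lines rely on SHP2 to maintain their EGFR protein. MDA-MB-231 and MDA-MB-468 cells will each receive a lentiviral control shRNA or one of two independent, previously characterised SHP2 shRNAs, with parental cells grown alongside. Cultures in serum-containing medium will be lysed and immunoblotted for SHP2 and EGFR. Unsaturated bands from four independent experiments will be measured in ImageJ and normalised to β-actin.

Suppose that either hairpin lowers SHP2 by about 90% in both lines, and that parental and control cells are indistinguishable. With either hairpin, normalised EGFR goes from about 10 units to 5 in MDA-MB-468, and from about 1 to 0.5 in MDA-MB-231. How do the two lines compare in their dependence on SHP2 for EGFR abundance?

The obvious reading is that the two lines depend on SHP2 to about the same degree. Removing roughly 90% of SHP2 halves EGFR in each, since 5/10 and 0.5/1 both equal 0.5. The knockdown is equally deep in both lines, two independent hairpins agree, and the control matches the parental cells, so unequal silencing, off-target effects and transduction itself are poor explanations.

What could undo this is the tenfold difference in starting level. MDA-MB-468 loses five units while MDA-MB-231 loses only half a unit, which might suggest that MDA-MB-468 is much more dependent. However, MDA-MB-468 carries an EGFR gene amplification and starts with far more receptor. Any change that halved synthesis or doubled the degradation rate constant in both lines would remove ten times as much protein from the line that had ten times as much. The informative comparison is therefore each knockdown against its own control.

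The wide range could also matter if the strong MDA-MB-468 bands had saturated, because that would hide part of their fall and could make unequal responses look alike. Here the measured bands are unsaturated, and the comparison rests on four independent experiments. Any constant difference in β-actin content between the lines also cancels when each is expressed relative to its own control.

The first reading holds. Under these culture conditions, **the two lines show similar proportional dependence on SHP2 for EGFR abundance, each losing about 50% after knockdown**. MDA-MB-468 has about ten times as much EGFR as MDA-MB-231 both before and after SHP2 is depleted.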